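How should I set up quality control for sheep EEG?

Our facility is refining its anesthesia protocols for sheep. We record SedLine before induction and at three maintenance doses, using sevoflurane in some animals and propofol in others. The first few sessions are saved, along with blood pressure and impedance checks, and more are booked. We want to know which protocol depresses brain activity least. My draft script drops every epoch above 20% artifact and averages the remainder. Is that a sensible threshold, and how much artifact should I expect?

Best answer: Take the automatic cutoff out. In dogs, SedLine sometimes marks heavily suppressed EEG as artifact in the absence of movement. If it does so in sheep, your script could discard the deepest periods and make a protocol look gentler than it is.

The loss could also be unequal. In dogs, average artifact at peak suppression tends to be well above awake values on sevoflurane but below them on propofol or isoflurane. This is unexplained, rests on sparse evidence and may not transfer to sheep. Here is how I would proceed.

1. Write down expected movement and expected suppression separately for each condition. As a starting guess, artifact will be moderate awake, near zero with continuous anesthetic EEG, and either high or low during heavy suppression.
2. Export the raw EEG with artifact, suppression ratio and muscle activity on one timeline. Treat your saved sessions as pilots to find where heavy suppression begins and whether it is flagged.
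3. Get one summary per sheep per condition before taking group means, because animals can differ enormously at depth.
4. For each sheep, plot artifact against suppression and against muscle activity. Never estimate one from another. An almost completely suppressed trace can carry little artifact.
5. Above all, look at the flagged waveforms. Keep those that are nearly flat with low muscle activity and acceptable impedance, and review dose and blood pressure at those times. Suspect movement where muscle activity is high and an electrode fault where impedance is poor.
6. State how much data each condition loses, and run the protocol comparison both with and without exclusions.

Two checks will help show whether your sheep are affected. See whether the flags subside when continuous EEG comes back with the electrodes undisturbed. Then time the suppressed periods by hand, compute 100 × suppressed time / total time, and set that beside the monitor's suppression ratio.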